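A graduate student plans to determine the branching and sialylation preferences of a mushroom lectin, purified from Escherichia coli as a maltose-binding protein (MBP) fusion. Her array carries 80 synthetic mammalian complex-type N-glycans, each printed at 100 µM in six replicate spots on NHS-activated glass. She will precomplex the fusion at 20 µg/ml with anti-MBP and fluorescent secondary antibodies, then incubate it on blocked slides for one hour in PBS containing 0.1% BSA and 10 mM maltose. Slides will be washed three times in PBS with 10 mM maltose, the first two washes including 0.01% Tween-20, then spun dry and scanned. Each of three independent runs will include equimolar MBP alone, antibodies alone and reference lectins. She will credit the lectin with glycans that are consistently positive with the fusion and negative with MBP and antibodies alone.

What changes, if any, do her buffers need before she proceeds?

A spot on this array lights up when antibody remains there after washing. That could reflect binding by the lectin, by MBP or by the antibodies themselves, and the student's controls separate these possibilities well. A dark spot is harder to interpret, because it can mean either that the lectin does not recognize the glycan or that something in the buffer prevented binding.

Consider the maltose in that light. Its apparent purpose is to occupy the sugar pocket of MBP, but MBP recognizes chains of alpha-linked glucose, which mammalian complex-type N-glycans lack. There is little for maltose to block, and the MBP control would catch unexpected binding anyway. Meanwhile, the lectin also encounters this free sugar at 10 mM, throughout incubation and every wash. Some lectins that recognize mannose or N-acetylglucosamine also accept glucose, and both of those residues occur in every glycan on her slide. Even weak competition could matter at that concentration, especially during washing, when it prevents rebinding.

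Total inhibition would at least be obvious. Partial inhibition is more misleading, since weaker ligands would disappear while stronger ones remained, making the preference for a branch pattern or sialylation state look stricter than it is. All three runs would agree, the negative controls would stay dark, and reference lectins with different binding sites could behave perfectly. We do not know that this lectin binds maltose, and it may well not, but her design could not tell her if it did.

The other ingredients give little cause for concern. BSA is not normally glycosylated, so it is an unlikely competitor, and the small amount of Tween-20 should reduce sticking without disturbing the protein. PBS supplies no calcium, but many mushroom lectins need no metal, and nothing given suggests that this one does.

We can be fairly sure, then, that maltose adds risk without a useful benefit. She should omit it from the incubation and all washes, leaving the rest unchanged. If she eluted the fusion from amylose resin with maltose, she should also exchange it and the MBP control into maltose-free buffer before use.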